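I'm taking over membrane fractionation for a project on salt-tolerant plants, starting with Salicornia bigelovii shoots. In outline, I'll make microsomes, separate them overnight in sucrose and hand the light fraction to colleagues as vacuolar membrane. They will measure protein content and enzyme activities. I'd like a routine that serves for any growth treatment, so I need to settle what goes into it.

I should start with a continuous gradient and let the V-ATPase profile decide what I hand over. The customary light fraction ends at 22% sucrose, yet this plant's shoot tonoplast reaches about 26–31% overnight, an estimated 1.12 g/mL. That holds both without added salt and at seawater salinity, so the customary cut puts much of my product at risk.

My routine will begin with buffer matched to sap osmolality and a 100,000 × g microsomal pellet. Next comes 20–45% sucrose for 14 hours at 100,000 × g and 4°C, followed by twelve 2 mL fractions. For each I'll record density, V-ATPase, plasma membrane H⁺-ATPase and PsbA. I also want its share of all the V-ATPase, since enrichment alone doesn't tell me recovery.

If we later need something quicker, I could try the interface of 22–24% over 32–34% sucrose after two to three hours at 100,000 × g. That is unproven and would need markers on every band and the pellet. For now, my colleagues get the pooled V-ATPase peak from the continuous gradient.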